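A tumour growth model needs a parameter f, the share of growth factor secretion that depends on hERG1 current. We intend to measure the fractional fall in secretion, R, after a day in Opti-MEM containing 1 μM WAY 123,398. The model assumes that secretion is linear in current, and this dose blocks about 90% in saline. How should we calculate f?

The 90% belongs to saline, whereas R comes from medium. Under the linear model, blocking a fraction b leaves relative secretion of 1 − fb, so f = R/b. For hERG1 in HEK cells, this dose blocks far less after 15 minutes in Opti-MEM at 37°C. Dividing by 0.9 would therefore underestimate f.

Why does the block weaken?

The cause is unknown. Binding to protein in the medium, sticking to the vessel and an action of medium on the channel are all possible. Measuring b doesn't require choosing among them.

Under voltage clamp, test 1 μM and higher doses fresh in saline, after 15 minutes in warm medium, and after a day with cells. Calculate b as the fractional current reduction from matching drug-free solution. Then measure R over doses reaching strong, lasting block, which 40 μM provides. Off-target effects could inflate R, so include a hERG1-negative line expressing EAG channels, a second blocker, cell counts and another secreted product.

If those controls are clean, fit f as the slope of R against incubated-medium b.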